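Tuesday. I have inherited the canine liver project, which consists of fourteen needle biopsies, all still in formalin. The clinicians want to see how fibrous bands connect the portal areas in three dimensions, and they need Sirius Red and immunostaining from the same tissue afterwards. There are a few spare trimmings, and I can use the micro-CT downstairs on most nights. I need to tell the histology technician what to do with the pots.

Ordinarily I'd embed everything, but wax may leave liver nearly featureless on our scanner. Other labs' results are mixed, so I'll first check one narrow paraffin core against its own sections, using a long scan, drift correction and phase retrieval. If the bands stay indistinct, I'll freeze-dry fixed, unstained tissue so that air supplies contrast, scan it, then rehydrate and embed for staining. Architecture should largely hold, though only about 30% of the volume may remain. Evidence is slim, so I'll measure shrinkage and test each antibody against conventionally processed trimmings.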